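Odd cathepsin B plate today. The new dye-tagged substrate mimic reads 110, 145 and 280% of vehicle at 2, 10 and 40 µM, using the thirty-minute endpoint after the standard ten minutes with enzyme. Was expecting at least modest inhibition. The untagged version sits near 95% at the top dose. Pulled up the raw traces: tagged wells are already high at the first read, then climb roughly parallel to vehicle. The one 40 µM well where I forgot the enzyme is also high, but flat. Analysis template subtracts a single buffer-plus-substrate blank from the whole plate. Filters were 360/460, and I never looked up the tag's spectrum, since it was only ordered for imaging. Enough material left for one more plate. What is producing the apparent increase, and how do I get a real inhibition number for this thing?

The increase is almost certainly the tag's own fluorescence coming through your 360/460 filters. The signal is there at the first read, grows with dose and appears without enzyme, and your single blank cannot remove it. The excess is also nearly proportional to concentration, at about 4.5 percentage points per µM.

Before using more material, fit slopes to the linear part of today's traces and divide by the vehicle slope. That removes the constant offset. Roughly parallel traces suggest little inhibition, consistent with the untagged peptide's 95%, so the real answer may be an IC50 above 40 µM. However, the dye could also absorb excitation or emission light, lowering slopes and imitating inhibition.

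On the last plate, run vehicle and a twofold series in duplicate, starting as high as material and solubility allow. Give each dose a matching no-enzyme well containing substrate. After reading those blanks, spike them and a vehicle blank with a known amount of free product, presumably AMC, similar to what the reaction generates. The signal jump at each dose divided by the jump in vehicle is your correction factor. Subtract any blank drift from each reaction slope, then divide by that factor.

Keep the ten-minute preincubation, use fresh reductant and matched solvent, and include E-64 at about 1 µM as a positive control. Put substrate at or below Km, since excess substrate hides competitive inhibition. Read every minute for thirty minutes, setting the gain so the top dose has room to climb without saturating the detector.

Fit an IC50 only if the corrected rates fall well past 50%. Otherwise, report it as greater than your highest dose, along with the percent inhibition there. If the dye swamps the measurement, acid-quench those same wells at a fixed time and quantify product by HPLC. Save some for LC-MS too, because cathepsin B may simply be cleaving your mimic, which would explain weak inhibition by both versions.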